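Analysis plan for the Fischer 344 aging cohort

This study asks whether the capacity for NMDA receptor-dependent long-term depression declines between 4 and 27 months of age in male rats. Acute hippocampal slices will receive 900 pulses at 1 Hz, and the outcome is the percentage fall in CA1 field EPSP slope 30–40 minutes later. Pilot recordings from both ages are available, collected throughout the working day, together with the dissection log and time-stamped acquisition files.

The primary comparison will use only trains begun 5–7 hours after dissection, balanced across ages. LTD can take hours to emerge after slicing, and aged tissue is slower, so equal but short rests can show a deficit that later disappears. Because this window comes from one laboratory, we will first plot pilot LTD against elapsed time for each age and move the window if either curve is still rising. We will test the age-by-time interaction with slices nested within rats. Results from 3–5 hours will be reported separately, since late recordings could mask a real deficit.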